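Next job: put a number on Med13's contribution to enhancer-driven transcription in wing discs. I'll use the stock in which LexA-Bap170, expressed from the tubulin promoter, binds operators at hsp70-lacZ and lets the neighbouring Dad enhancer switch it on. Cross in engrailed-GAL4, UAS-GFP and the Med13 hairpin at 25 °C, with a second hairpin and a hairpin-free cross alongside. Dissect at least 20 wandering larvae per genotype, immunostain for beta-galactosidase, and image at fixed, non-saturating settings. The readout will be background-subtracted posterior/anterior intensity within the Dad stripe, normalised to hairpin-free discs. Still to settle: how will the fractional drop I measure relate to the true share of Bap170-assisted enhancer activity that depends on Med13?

My hairpin-free discs cancel the stripe's normal asymmetry, but not anything the hairpin changes specifically in posterior cells. One such change could be the supply of LexA-Bap170, since losing the activator would mimic losing enhancer function. To explain a large drop, though, tubulin-driven expression would have to fall enough to vacate the operators. Med13 belongs to Mediator's gene-selective kinase module, and disc cells lacking it can still grow and divide, so a collapse of housekeeping transcription is unlikely. Healthy posterior tissue with strong GFP would support that, and a LexA stain could check it directly.

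I also wonder whether the anterior is an untouched reference, because posterior Hedgehog induces the Dpp that drives Dad. However, that Dpp supplies both sides, so a modest change in its production should largely cancel. It would take a visibly shifted or narrowed stripe to worry me.

What won't cancel is that I am comparing normal Med13 with reduced Med13, whereas the true share is defined by its absence. If the share were 90% and RNAi removed 80% of that contribution, I would measure 72%. Stable beta-galactosidase could shrink the drop further, although engrailed-GAL4 acts from embryogenesis, leaving little protein that predates knockdown.

I therefore expect the drop, one minus the normalised ratio, to track the true share but somewhat underestimate it. I'll report it as an approximate lower bound for this reporter's Med13 dependence. Similar large drops with both hairpins would put me close to the true value, while unequal drops would point to incomplete depletion.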